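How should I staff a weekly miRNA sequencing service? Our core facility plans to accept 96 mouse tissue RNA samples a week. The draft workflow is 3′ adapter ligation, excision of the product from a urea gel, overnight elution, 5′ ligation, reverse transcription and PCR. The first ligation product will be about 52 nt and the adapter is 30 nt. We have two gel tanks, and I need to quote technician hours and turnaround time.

Best answer: Settle the purification first, because those gels will dominate your estimate and you can probably drop them. Ordinary SPRI cleanup cannot resolve fragments below 100 nt. With PEG fixed at 7.5%, however, isopropanol sets an adjustable length cutoff. This works for small RNA libraries from the 3′ ligation onward, giving minimal tRNA and miRNA profiles similar to those from gels.

Pick a concentration between the points where each fragment is half recovered. For single-stranded DNA, these are about 39% at 58 nt and 53% at 30 nt, so try 46%. Mix a 50 µl sample with 114 µl of SPRIselect suspension containing 20% PEG and 139 µl of pure isopropanol, then collect the beads, wash and elute.

Exact RNA recoveries aren't established, so process product and adapter separately in your ligation buffer at 43%, 46% and 49%, comparing eluate with input by fluorometry. Higher settings gain yield at the cost of purity. If one is clean enough for 5′ ligation, time a batch at that setting and base your quote on beads.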